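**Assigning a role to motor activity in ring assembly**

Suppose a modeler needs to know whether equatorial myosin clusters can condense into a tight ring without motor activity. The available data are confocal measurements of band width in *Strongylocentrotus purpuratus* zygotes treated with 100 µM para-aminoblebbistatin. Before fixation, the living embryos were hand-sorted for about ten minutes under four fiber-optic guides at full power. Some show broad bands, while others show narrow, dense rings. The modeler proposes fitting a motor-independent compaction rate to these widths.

Such a rate is meaningful only if myosin stayed inhibited until fixation, and here that cannot be assumed. Although para-aminoblebbistatin is described as photostable, intense white light can end the arrest within 5–7 minutes without any change of medium. The narrow rings may be the work of motors that restarted during sorting. Fitting them would build a possibly nonexistent mechanism into the model.

Dropping the narrow rings does not repair the data, because every embryo was exposed and the selection would depend on the outcome. Obtain new widths as follows.

1. Vortex calcium-free seawater rapidly while adding the inhibitor to 100 µM. Half that concentration permits substantial furrowing.
2. Transfer embryos into it about an hour before first cleavage, at 10–15°C.
3. Cover the culture and keep it dark until fixation. This is the step on which the fit chiefly depends.
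4. Judge timing from a separate solvent control. For any check of treated embryos, look briefly at 200–300 µL in dim transmitted light and throw that portion away.
5. Fix unexposed embryos under dim light at each required time, and do the sorting afterward.
6. As a reference for recovery, illuminate a small live sample at full power for 5–7 minutes after the controls divide, then fix it. Monitor its temperature and match it to that of the dark culture.
7. Stain and measure all samples alike, but fit the rate only to the dark series.

Expect broad bands of clusters in arrested embryos and concentrated actin and myosin in released furrows. If tight rings appear only after illumination, they give no support to a motor-independent term.

Release has been described only qualitatively. Inactivation of the drug is an inference, heating may play a part, and the light threshold is unknown. There is consequently no correction factor that could rescue the original measurements.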